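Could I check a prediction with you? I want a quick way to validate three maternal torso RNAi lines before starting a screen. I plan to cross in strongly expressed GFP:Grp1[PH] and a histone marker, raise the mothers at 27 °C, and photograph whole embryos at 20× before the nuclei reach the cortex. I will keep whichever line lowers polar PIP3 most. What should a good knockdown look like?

Your ranking assumes that a reporter's pattern disappears along with its input. An abundant reporter has to go somewhere, however, and when its preferred partner runs short, other attractions may hold it in much the same place.

Here, even embryos with no maternal Torso keep two bright poles, and the enrichment appears to widen. Binding to other lipids is one untested explanation. An excellent knockdown could therefore look unchanged, or more active than wild type, and you might discard your best line.

Polar brightness with this sensor cannot validate loss of Torso. Use the membrane-to-cytoplasm ratio of single pole buds instead. Mount embryos posterior end down, take stacks at 60× every 30 seconds, and use the histone channel to line up the 300 seconds leading to cycle 10 metaphase. Average the buds to give one curve per embryo. A line that mimics the mutant should fall below wild type at metaphase, although it may look normal 150 seconds before. Partial knockdowns may be harder to resolve, so confirm the timing in a separate pilot before ranking the lines.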